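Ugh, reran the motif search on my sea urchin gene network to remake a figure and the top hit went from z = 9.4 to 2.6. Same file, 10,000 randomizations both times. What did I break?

Possibly nothing. Edge switching usually builds each random network from the last, so even 10,000 can be too correlated to give a stable z-score.

Compare the motif's count in the real network between runs. If it matches, look at the random mean and standard deviation. A setting or software update can change these, so check that both runs preserved in-degrees, out-degrees and mutual edges, and tested the same statistic, since count and concentration (share of subgraphs) can disagree.

If the count differs, check direction, self-loops, duplicates, induced versus non-induced counting, and that the top hit is the same motif.

Then run at least four seeds with identical settings. If they disagree, increase swaps before and between samples, as too few leave networks alike. Try 100 per edge. If disagreement persists, report significance as unresolved.

If seeds agree and you lack the old output, change one setting at a time. Choose the null you can justify, report the range across runs, and save the settings, version and seeds.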